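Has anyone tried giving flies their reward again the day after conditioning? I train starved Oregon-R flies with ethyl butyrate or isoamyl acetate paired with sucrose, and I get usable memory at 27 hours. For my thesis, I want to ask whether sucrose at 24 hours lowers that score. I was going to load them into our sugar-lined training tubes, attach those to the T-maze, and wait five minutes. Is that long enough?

**Best answer:** Five minutes is fine, and roughly two to ten should work. The container matters much more. Sugar delivered in maze tubes can produce no detectable loss, even when the same memory would weaken after sugar in a housing vial.

Make up vials like those your flies starve in, typically 25 ml with 3 ml of 1% agar. Line half with dried sucrose paper and half with plain paper. At 24 hours, transfer the two groups side by side, wait five minutes, and move them to sugar-free agar until the 27-hour test. Work well away from your esters and other scents, because even a new odor presented with the sugar preserves the original preference.

Collect at least ten reciprocal replicates per condition, and check that the plain-paper flies still remember. If nothing changes, look for stray odors and differences from your housing before calling the memory resistant.

Don't assume that any place outside the maze will do. Flies trained in vials also respond to sugar in vials, so a context switch does not explain it. This rests on one laboratory's work, so test other containers against housing vials.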